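When do two experiments count as one? Consider a fungus that tolerates two drugs aimed at the same enzyme. It appears hardly to need that enzyme, until deleting the gene shows otherwise. Both drugs may simply be pumped out, though the explanation is unsettled. Results that face a common obstacle can agree and still mislead.

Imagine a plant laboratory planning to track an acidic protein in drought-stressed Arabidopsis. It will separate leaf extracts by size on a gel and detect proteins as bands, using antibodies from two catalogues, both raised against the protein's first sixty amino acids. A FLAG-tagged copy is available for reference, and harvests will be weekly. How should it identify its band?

The two catalogues offer one way of recognising the target, so any weakness in it is counted twice as support. The antibodies stand where the drugs did, and an unrelated protein that attracts both would be their common obstacle. Its drought response would be credited to the wrong gene.

Experience with mouse protein suggests that overlapping antibodies can share a strong false band. Tags can also slow a reference more than their weight predicts, leaving the real protein fainter and lower than the apparent match. Whether leaves behave this way needs checking. The laboratory should use an untagged reference, add an antibody to the opposite end, and test each band against a verified null plant. The genuine one should match that reference and vanish with every antibody.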